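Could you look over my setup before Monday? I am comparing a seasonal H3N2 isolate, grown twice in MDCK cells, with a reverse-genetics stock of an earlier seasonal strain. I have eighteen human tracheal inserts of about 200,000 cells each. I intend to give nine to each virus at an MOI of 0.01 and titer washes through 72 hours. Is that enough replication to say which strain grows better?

Split those inserts across MOIs of 0.001, 0.01 and 0.1, and declare 0.001 your primary test. Use triplicates receiving 200, 2,000 or 20,000 infectious units. Your isolate may contain interfering particles invisible to titration, and these can depress growth at 0.01 however many replicates you add.

If it falls behind only at the upper doses, suspect the stock and retest with a plaque-purified preparation. If it trails at all three before plateauing, a strain difference is likely. The 0.001 anchor has limited support, so inspect the whole series and confirm that every insert becomes infected.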